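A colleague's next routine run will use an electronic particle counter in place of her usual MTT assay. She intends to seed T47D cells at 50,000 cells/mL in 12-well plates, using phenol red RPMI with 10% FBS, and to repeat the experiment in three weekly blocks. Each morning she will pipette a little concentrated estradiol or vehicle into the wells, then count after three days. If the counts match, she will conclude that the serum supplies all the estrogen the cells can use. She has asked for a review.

The counter and the weekly blocks are sound, but the morning additions should become complete medium changes. T47D cells release something into their medium that raises baseline growth and reduces the extra response to estradiol. Pipetting hormone into the wells leaves that material in place, and neither daily re-dosing nor a higher dose restores the response. The effect is on growth itself, so a particle counter will register it too. Matching counts would not show that serum estrogen is saturating, because the same cells can respond in the same serum when the medium is replaced daily.

Each block should run as follows.

1. Seed as planned and allow one day for attachment. Replacement works at 50,000 cells/mL, so she can keep that density. Sparse seeding alone is a poor substitute, as the response it gives can be slight and fade.
2. Remove all the medium and add fresh medium containing about 1.1 nM estradiol or the same amount of solvent.
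3. Repeat the complete change, with fresh treatment, 24 and 48 hours later in every well.
4. At 72 hours after the first treatment, detach the cells, disperse them into a single-cell suspension and count them.
5. Divide the mean estradiol count by the mean vehicle count within the block, and then summarize the three block ratios.

She should expect the controls to grow more slowly than they do in unchanged medium. That is why vehicle wells must be changed alongside the treated ones, and why untouched wells cannot serve as the denominator. Background estrogen may still limit the response, and replacement is not known to match the large effect seen with stripped serum in phenol red-free medium.

For her question about ordinary serum, she should keep the counter, density and blocks, and replace all medium and treatment each morning.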